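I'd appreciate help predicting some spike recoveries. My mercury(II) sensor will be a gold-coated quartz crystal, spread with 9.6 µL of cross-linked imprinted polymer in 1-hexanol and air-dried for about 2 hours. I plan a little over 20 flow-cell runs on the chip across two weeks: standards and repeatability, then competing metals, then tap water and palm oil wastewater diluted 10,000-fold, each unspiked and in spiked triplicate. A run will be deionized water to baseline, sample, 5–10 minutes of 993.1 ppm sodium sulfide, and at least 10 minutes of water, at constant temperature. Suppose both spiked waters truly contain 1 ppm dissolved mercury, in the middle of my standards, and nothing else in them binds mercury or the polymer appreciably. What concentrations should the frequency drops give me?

A quartz crystal's frequency falls as its coating gains mass, and your standards convert that drop into a mercury concentration. Sulfide then strips mercury from the imprinted sites, and the water rinse establishes a fresh baseline. The calibration carries over to the samples as long as the film keeps its binding capacity.

Because the real waters come last, wear is worth considering: lost polymer or permanently occupied sites would make them read low. However, about 20 washes amount to only two or three hours in roughly 13 mM sulfide. That solution is alkaline, but a cross-linked, insoluble polymer should tolerate such brief, rinsed exposures. Measuring each drop from its own baseline removes slow drift, and substantial film loss or mercury build-up would show as a baseline that failed to return. Your repeatability runs will also reveal any marked loss per cycle.

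The matrices should contribute little. Wastewater diluted 10,000-fold is physically almost pure water, and any small offset from tap water salts will appear in the unspiked sample and can be subtracted.

Both spiked waters should therefore read about 1 ppm, giving recoveries near 100%, with scatter similar to that of your replicate standards. The unspiked waters should read near zero if they contain no mercury. For the wastewater, 1 ppm refers to the diluted solution entering the cell, so calculate recovery without applying the dilution factor.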